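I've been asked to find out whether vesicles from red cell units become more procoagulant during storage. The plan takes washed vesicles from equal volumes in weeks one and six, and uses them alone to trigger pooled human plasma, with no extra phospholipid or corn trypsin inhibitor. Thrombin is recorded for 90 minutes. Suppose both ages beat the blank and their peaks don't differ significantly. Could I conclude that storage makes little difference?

I'd be giving a small push to a system with a built-in brake. Near the point where the brake almost wins, responses come late and vary widely between identical wells. Being detectable there is a long way from being measurable.

Plasma's brake is tissue factor pathway inhibitor, TFPI. Red cell vesicles should carry little tissue factor, but that doesn't excuse them, since TFPI also inhibits factor Xa and early prothrombinase. I suspect they would behave like circulating vesicles. If the week-one curves don't finish, their peaks will miss the alpha-2-macroglobulin correction and read too high. That, with the scatter, could hide a rise during storage. So I couldn't accept the null result without inspecting tails and duplicates.

Leaving out phospholipid and corn trypsin inhibitor doesn't make weak vesicles measurable while TFPI is active. I'll pilot week-one samples with and without inhibitory anti-TFPI antibodies, starting at 100 µg/mL in the plasma for 15 minutes at 37°C, with matching calibrator plasma. The pool will come from low-contact-activation citrate tubes, to keep spontaneous thrombin down. If I'm right, treated curves should return to baseline and agree better, over a flat treated blank. Then I'll compare the two ages under those conditions.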